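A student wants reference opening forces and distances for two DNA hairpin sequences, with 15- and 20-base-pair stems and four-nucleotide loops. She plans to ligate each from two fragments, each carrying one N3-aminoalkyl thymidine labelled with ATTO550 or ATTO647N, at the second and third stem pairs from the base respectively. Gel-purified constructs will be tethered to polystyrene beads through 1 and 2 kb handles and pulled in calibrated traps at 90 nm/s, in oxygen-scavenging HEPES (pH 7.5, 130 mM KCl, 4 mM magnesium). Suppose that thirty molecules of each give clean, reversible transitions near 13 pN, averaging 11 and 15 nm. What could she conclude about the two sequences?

If these reference values turned out wrong despite pure constructs, calibrated traps and clean transitions, I would look for something every molecule shares. That points me to the labels. Dyes can stack on DNA and shift its stability modestly, but the attachment site worries me more. Thymine's N3 carries the hydrogen that bonds to adenine, so alkylating it prevents normal pairing. Pairs two and three are therefore broken, and the isolated first pair is unlikely to hold under tension. I would expect effective stems of about 12 and 17 pairs, which would still hop cleanly and look fine on a gel.

Is that large enough to matter? Near 13 pN, I estimate roughly 0.45 nm per released nucleotide, less 2 nm for the folded stem's width. Intact hairpins would release 34 and 44 nucleotides, giving about 13 and 18 nm. With three pairs already open, they would release 28 and 38, giving about 11 and 15 nm, just as observed. The force offers little reassurance, since shortened stems could also open near 13 pN.

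I would conclude that she has most likely measured hairpins with frayed bases, and cannot use these as reference values for the intended sequences. The distances are probably 2 to 3 nm too short, although the 4 nm difference between them largely survives. The native forces need measuring directly. She should pull unlabelled versions or, if she needs fluorescence, attach the dyes through thymine C5 and check those constructs against unlabelled ones.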